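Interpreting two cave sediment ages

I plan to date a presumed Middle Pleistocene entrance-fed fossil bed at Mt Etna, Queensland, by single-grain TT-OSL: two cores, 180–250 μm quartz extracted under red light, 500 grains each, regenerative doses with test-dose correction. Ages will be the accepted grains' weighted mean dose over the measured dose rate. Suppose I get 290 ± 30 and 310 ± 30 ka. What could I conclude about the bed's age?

The TT-OSL signal bleaches slowly, so inherited dose or reworked cave grains could inflate a weighted mean. At an illustrative dose rate of 1 to 2 Gy per thousand years, these ages represent roughly 300 to 600 Gy. A residual of 10 to 30 Gy would fall within the quoted uncertainty, while making a Late Pleistocene bed appear this old would require more than half the dose to be inherited. That is unlikely for entrance-fed grains with prolonged prior exposure at the surface. Substantial mixing or patchy bleaching should also show as skewed or multiple single-grain dose populations, which is a better check than agreement between cores.

Thermal loss from the TT-OSL trap could bias both ages downward in a warm cave. However, moving the bed out of the Middle Pleistocene would require an underestimate of about 60%, and nothing given suggests a loss that severe.

With coherent dose distributions, the bed was most likely deposited about 300 ka ago, in the Middle Pleistocene, with an uncertainty of roughly 20 to 30 ka because some errors are shared. The two ages are indistinguishable, so their 20 ka difference does not measure the duration of accumulation.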